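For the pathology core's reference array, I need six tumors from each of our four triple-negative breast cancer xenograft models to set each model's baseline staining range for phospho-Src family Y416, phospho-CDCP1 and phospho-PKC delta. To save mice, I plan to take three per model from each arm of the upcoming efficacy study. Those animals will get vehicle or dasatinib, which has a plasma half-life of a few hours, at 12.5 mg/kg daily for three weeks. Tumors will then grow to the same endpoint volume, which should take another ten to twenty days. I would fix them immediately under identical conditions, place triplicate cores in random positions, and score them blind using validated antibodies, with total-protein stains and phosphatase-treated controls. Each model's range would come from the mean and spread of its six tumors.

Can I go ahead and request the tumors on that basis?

All three of your stains sit on the pathway that dasatinib inhibits. Y416 reports Src family activation, those kinases phosphorylate CDCP1, and CDCP1 helps bring PKC delta to them. Half of your baseline tumors would therefore have spent three weeks under pressure against the very signal you want to define.

I agree that leftover drug is not the worry. It binds reversibly, ten days is dozens of half-lives, and these phosphates turn over quickly. If you had given a single dose, that washout would satisfy me. But a tumor is a changing population of cells, and three weeks of dosing may favor cells that depend less on Src, or ones that drive it harder. It may also alter the stroma and vessels. The tumor you collect grows from whatever that period left behind, and reaching the same volume does not show that it has returned to its original state.

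Your handling deals well with the technical risks. Immediate, identical fixation limits phosphate loss, random placement and blind scoring guard against bias, and phosphatase controls support specificity. A lasting treatment effect would pass all those checks, though, because the staining would be real. Total-protein stains might reveal part of it, but could not tell you what the untreated value would have been.

Think about what pooling would then do. If the treated tumors differ, the mean moves by half that difference and the spread widens, so the core could later accept abnormal staining as normal. Nor could you establish equivalence by comparing three against three, since only a large shift would be visible, and triplicate cores do not add animals. The tumors might recover completely at this modest dose, and I cannot predict the direction of any change. I am confident, however, that a reference range should not rest on assuming recovery.

So change the request to six vehicle tumors per model, and keep the rest of your protocol. An efficacy study will usually have at least that many controls, so this should cost no extra mice. If an arm falls short, make up the number with untreated tumors of the same model, collected at the same volume.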